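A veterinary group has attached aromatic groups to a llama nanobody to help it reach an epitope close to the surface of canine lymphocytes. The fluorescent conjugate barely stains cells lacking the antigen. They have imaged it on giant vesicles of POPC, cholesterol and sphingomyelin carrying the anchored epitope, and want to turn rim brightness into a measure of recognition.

Roughly, rim/background = 1 + E + L, where E represents epitope-dependent binding and L direct lipid binding. Cells probably suppress L with their glycocalyx. Bare vesicles lack this coat, and cholesterol increases L, so brightness can overstate recognition.

To isolate E, make L negligible. Titrate 0–5 mol% DSPE-PEG2000 into peptide-free vesicles, keeping the lowest level where the conjugate matches unmodified nanobody background, probably near 3 mol%. Then include the epitope: E ≈ rim/background − 1. The evidence comes from one Fab, so confirm that an alanine-mutant epitope gives no signal.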